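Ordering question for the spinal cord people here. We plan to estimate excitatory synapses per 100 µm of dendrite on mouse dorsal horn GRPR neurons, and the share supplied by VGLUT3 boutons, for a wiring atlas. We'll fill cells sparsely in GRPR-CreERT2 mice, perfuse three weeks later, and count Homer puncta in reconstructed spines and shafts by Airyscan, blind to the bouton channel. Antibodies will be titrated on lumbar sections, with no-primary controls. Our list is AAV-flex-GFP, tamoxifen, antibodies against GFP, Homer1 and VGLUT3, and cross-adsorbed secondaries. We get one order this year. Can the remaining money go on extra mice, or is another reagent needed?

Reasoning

Will the list label the right cells? Cre-dependent GFP with tamoxifen should, and three weeks is a normal expression time. Can Airyscan assign puncta to dendrites? Sparse filling makes that workable. Titration, cross-adsorbed secondaries and blinding deal with much of the background and bias.

What does the atlas need beyond that? It needs an absolute density and a share of all excitatory inputs. Both assume that nearly every excitatory synapse on these cells has detectable Homer1. Am I sure of that? I know Homer is a useful marker in the dorsal horn. But there are three Homer genes, and scaffold composition varies between synapses. Small synapses, or those poor in Homer1, could go uncounted.

Would the error cancel out? It would not for density, which would simply be too low. It would cancel for the VGLUT3 share only if all input types were missed equally. Primary afferents and local interneurons make structurally different synapses, so I would not assume that.

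Could the planned controls reveal the gap? No-primary sections expose false signal, and titration improves staining where the antigen is present. Neither reveals a synapse lacking it. Spines without Homer1 would give a hint, but missed shaft synapses would leave no trace. Extra mice would only make a biased estimate more precise.

What would reveal it? I would want an independent postsynaptic marker, and PSD-95 is the natural choice. Conventional antibodies often reach it poorly in fixed tissue without pepsin. A directly labelled nanobody should penetrate better and avoids a species clash.

I consider undercounting a real risk, though I cannot say how large. With only one order, I would buy a PSD-95 nanobody suited to fixed sections, in a fourth colour. Count puncta positive for either marker, and spend what remains on mice.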